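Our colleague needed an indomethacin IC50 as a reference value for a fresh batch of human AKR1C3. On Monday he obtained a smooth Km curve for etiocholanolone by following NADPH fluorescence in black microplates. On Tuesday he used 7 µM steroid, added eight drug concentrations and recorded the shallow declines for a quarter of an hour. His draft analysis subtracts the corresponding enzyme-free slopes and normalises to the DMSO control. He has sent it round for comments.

With this slow reaction, the fluorescence lost through inhibited turnover can be smaller than the background loss, whereas the steroid product has essentially no background. Low substrate and inhibition flatten the slope, and indomethacin dims it further. Despite Monday's good Km, blanks can therefore fall faster than reactions, and subtraction can give activities below zero or far above 100%. Calibrating NADPH at each dose cannot reverse a negative sign, and the enzyme concentration is too near the expected IC50 to raise much.

He should repeat the experiment and measure the sole product, 5β-androstane-3α,17β-diol.

1. Set up triplicates at pH 7.4 with about 1 µM enzyme, 12 µM NADPH and 0.1–100 µM indomethacin. Include DMSO-matched controls and enzyme-free blanks containing drug.
2. Warm for three minutes at 37 °C and start with 7 µM etiocholanolone.
3. Stop each with 200 µL cold acetonitrile after the same interval, about 1000 seconds, having confirmed linearity in a pilot.
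4. Add methyltestosterone as internal standard and spin down the protein. Mix the supernatant with 1 mL buffer and extract with 5 mL tert-butyl methyl ether.
5. Dry the extract and heat for 30 minutes at 75 °C in 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w).
6. Run GC-MS on a nonpolar column, making sure the neighbouring substrate and product peaks separate. Calibrate product/internal-standard area ratios against authentic diol with 1/x weighting, requiring a signal-to-noise ratio of at least 10.
7. Verify that blanks lack product, calculate v = [product]/time, and fit 100v/v₀ = 100/[1 + ([I]/IC50)^h], where v₀ is the control rate and h the slope factor.

If he derives Ki, he should state which Km he used, since it depends on the readout. Optical corrections beyond blank subtraction have not been established here. Recording fluorescence before stopping the same wells would show him how far the readouts agree.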